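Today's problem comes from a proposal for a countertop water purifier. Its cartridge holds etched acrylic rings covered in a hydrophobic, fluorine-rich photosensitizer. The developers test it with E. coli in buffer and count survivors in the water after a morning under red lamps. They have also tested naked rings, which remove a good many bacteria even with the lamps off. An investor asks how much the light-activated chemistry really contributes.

Ask yourselves where those naked rings are in the finished cartridge. They are buried under the coating, where no bacterium can reach them. You might guess that a hydrophobic covering would trap even more cells, but a fluorinated one can leave nearly all of them in suspension. Charge the cartridge for adhesion to naked acrylic, and you may write off real killing.

What the investor needs is a test of coated rings in the dark. That effect on adhesion rests on liquid counts for a single strain and coating, and fouling could change it, so we measure.

Set up four matched groups, three or more runs apiece: coated lit, coated dark, naked lit and naked dark. Call their log reductions A, B, C and D, each being log10 of the count before divided by the count after. For independent losses, the chemistry contributes (A − B) − (C − D).

If B is near zero and C matches D, the answer is simply A, however impressive D looks. If B is large, detach and plate the bound cells too, and compare all survivors.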